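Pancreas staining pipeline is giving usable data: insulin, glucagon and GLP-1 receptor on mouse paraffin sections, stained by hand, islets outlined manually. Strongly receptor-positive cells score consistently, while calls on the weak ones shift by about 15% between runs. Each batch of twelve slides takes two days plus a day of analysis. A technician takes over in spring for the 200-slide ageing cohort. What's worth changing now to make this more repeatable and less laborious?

I'd automate the analysis first and replace weak/negative calls with measured receptor intensity, since cells near a cutoff will flip with small staining changes.

1. Scan at fixed, unsaturated settings. In QuPath, detect islets from insulin plus glucagon, segment cells from DAPI, and report background-subtracted receptor intensity by cell type per mouse. Validate against your manual outlines.
2. Include a section from the same reference block in every run for normalisation and pass/fail limits. If you need percent positive, set the cutoff from a negative control, ideally Glp1r knockout pancreas, because many GLP-1 receptor antibodies are nonspecific.
3. Use a core's autostainer if available. Otherwise, Sequenza racks make 24 to 30 slides per run manageable. Standardise retrieval time, temperature and cooling.
4. Buy single antibody lots for the whole cohort, keep fixation constant, and cut sections within a couple of weeks of staining.
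5. Mix ages within every batch so drift can't mimic ageing. Pilot some old pancreas now, as lipofuscin can pass for weak fluorescence. Far red detection and a quencher help.

If weak cells are central to your question and remain near background, try tyramide amplification and confirm a subset by RNAscope. Tyramide is nonlinear and raises background, so fix the development time, recheck your negative control, and keep an unamplified stain for measuring the bright cells.

For the handover, have the technician stain and analyse sections adjacent to twelve you've already scored, using only your written protocol.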